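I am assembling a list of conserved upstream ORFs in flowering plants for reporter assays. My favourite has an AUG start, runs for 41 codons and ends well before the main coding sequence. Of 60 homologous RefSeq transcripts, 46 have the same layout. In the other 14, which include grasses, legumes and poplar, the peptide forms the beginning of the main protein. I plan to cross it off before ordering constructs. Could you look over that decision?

Keep it on your order. Genes with real regulatory uORFs can also make splice variants joining the two ORFs, sometimes in about a quarter of homologous transcripts and across distant lineages. Taxonomic spread therefore cannot establish misannotation.

Calculate fused / (fused + separate). Yours is 14/60, or 0.23, below the empirical plant cutoff of 0.3 that retains known regulators. Evidence near that boundary comes from one family, so label yours unresolved. Compare native and peptide-frameshifted leaders, preserving the start and stop. Higher translation per reporter mRNA in the mutant would support repression.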